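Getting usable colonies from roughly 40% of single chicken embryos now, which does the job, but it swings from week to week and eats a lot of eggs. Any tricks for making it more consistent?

Pooling is the easiest fix, if you don't need lines from individual embryos. Combine five to ten blastoderms, dissociate gently and seed at a fixed density. Your 40% is workable, and with ten embryos a week, chance alone will often give anything from two to six successes.

For swings beyond that, I'd check these in order:

- Eggs vary in stage and viability. Use one flock, store them around 15 °C for under a week, and watch for warm deliveries. Reject any without a clear area pellucida.
- Feeders and medium drift. Freeze one large, tested feeder batch, plate it a day ahead, and use single-use supplement aliquots. In FGF2 with Wnt inhibitors, chick cells tend to differentiate on primary mouse fibroblasts, so if that's your setup, test STO feeders alongside, with both IWR-1 and XAV-939 and 4 ng/mL FGF2.
- Timing matters. Rinse off excess yolk, plate promptly and passage at two to three days, before colonies differentiate.

Thaw a vial of known good cells alongside each round. If they struggle too, blame the culture system, and otherwise look at eggs or dissection.

If an FGF2-based medium stays erratic, split a pool and compare it with ovotransferrin, IWR-1 and Gö6983. The biggest egg saving will come from freezing early passages in good weeks, so that you derive less often.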